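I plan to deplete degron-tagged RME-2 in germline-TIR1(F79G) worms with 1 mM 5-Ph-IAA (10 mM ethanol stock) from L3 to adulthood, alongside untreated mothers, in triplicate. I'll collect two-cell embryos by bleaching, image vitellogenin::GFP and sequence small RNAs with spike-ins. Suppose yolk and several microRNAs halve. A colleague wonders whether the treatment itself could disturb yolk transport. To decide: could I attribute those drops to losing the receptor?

Reaching 1 mM from a 10 mM stock is a tenfold dilution, so the treated worms would be on 10% ethanol, roughly 1.7 M, while the untreated mothers get none. Some would evaporate from plates, but I can't count on that to remove it. Prolonged exposure to even a few percent can impair feeding, growth and reproduction, and mine would last from L3 through the onset of yolk production. That could plausibly halve yolk loading and alter embryonic microRNAs with RME-2 intact.

My colleague's worry therefore holds, mainly because of the solvent. The 5-Ph-IAA dose is also needlessly high, since TIR1(F79G) generally responds to low micromolar concentrations. Losing RME-2 should reduce yolk uptake, but the treatment could push in the same direction, and only one group receives it. Triplicates and spike-ins would just measure the combined effect more precisely.

So I could not attribute either drop to receptor loss with this design. I'll titrate 5-Ph-IAA over roughly 1 to 10 µM, which needs at most 0.1% ethanol from the existing stock, confirm RME-2 depletion, and match the ethanol on control plates. I'll also run the TIR1 and vitellogenin::GFP strain with untagged RME-2 on both plate types, to test the compound itself. If yolk and those microRNAs fall only in the treated, degron-tagged mothers, I can assign the drops to losing the receptor.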